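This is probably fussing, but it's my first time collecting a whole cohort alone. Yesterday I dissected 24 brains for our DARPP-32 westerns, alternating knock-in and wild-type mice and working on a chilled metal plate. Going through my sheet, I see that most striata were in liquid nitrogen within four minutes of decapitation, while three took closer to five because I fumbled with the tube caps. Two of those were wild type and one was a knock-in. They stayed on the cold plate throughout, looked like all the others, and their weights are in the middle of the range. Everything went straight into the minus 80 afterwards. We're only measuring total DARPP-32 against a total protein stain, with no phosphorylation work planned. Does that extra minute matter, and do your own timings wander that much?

No, that extra minute doesn't matter. Total DARPP-32 is stable over that interval, especially in tissue on a cold plate. Its phosphorylation changes quickly after death, but you aren't measuring that.

I don't dissect myself, but a spread of four to five minutes across 24 brains is tight by any normal standard, and alternating genotypes was the right approach. Keep all 24 and analyse them as planned.

Next time, setting out the labelled tubes with their caps already loosened will save you the fumbling.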